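"The sequence type matches, so our strain has colonised the mice." That quick reading can be entirely wrong. Standard Staphylococcus aureus typing examines just seven conserved genes, and bacteria already living in purchased animals can match at all seven.

"It's red, so it's a macrophage" fails in zebrafish larvae, where the reporter mpeg1:mCherry also appears in some neutrophils at tail wounds. The biology differs, but both readings treat a shared characteristic as proof of identity. Keep them in mind when booking our cytometers.

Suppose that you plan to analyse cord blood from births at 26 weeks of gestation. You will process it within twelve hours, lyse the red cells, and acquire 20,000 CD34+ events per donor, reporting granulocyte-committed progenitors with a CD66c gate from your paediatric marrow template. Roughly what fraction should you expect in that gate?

Your template moves an identifier to a new source and age, where it may collect populations it never encountered before. CD66c stands where the sequence type and red colour stood, and immature progenitors could be your resident bacteria or neutrophils. If so, you would overestimate commitment and obtain fewer negative cells than planned.

We cannot quote a percentage, but don't count on a small one. In fetal liver at 16–22 post-conception weeks, CD66c shares CD33's broad distribution over CD34+ cells. Preterm cord blood may be similar, which only a pilot will settle.

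Bring CD66c and CD33 on separate fluorochromes, with CD34, CD38, CD45RA, CD90 and CD49f. Use adult blood as an intensity reference, but set gates with cord blood fluorescence-minus-one controls. Check each donor for overlap with stem cell markers before naming or excluding positives, and size acquisition around the smallest gate, which may be the negative one.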